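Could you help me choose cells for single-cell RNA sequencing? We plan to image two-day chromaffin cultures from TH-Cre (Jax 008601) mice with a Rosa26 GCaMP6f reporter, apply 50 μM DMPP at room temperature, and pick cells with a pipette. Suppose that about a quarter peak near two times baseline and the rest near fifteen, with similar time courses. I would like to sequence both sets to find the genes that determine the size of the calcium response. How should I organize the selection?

First make sure that your two sets differ in calcium, because the gene list depends on it. With this driver, labeling is patchy, and cells that barely fluoresce at rest give a DMPP-evoked F/F0 seven- to eightfold below that of bright cells, with almost the same kinetics. Your proposed split fits that pattern. Picking on F/F0 alone could amount to picking on resting brightness.

1. Breed Sox10-Cre (Jax 25807) with your reporter for the sequencing work. This matters most. It labels essentially all chromaffin cells, and they respond consistently at around fifteen times baseline, so be prepared for your low group to disappear. The driver also targets glia, although they aren't detected in short-term cultures. Stain a sister coverslip for GFP and tyrosine hydroxylase to confirm identity and coverage.

2. Sort any TH-Cre recordings by resting brightness, using only images taken at the same settings. Report cell numbers, peak ratios, times to peak and half-widths for each group. Name the groups for their high or low basal fluorescence. Ordinary F/F0 is fine for the bright ones.

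3. Test the dim cells in dishes that you won't sequence. Record DMPP responses from dim and bright cells together, then add ionomycin and high calcium until the indicator saturates. Subtract the signal of reporter-negative cells from every value, since an empty region doesn't account for cellular autofluorescence.

4. Compare the corrected maxima, and divide each corrected DMPP peak by that cell's corrected maximum. A much lower maximum in dim cells with a similar fraction points to weak GCaMP6f expression, which is a plausible but unconfirmed cause of the pattern. Matching maxima with a lower fraction would support a truly smaller calcium response.

Pick your sequencing cells from Sox10-Cre cultures, using whatever response differences remain among comparably bright cells. Pay for a dim-versus-bright TH-Cre comparison only if the saturation test supports a real calcium difference.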